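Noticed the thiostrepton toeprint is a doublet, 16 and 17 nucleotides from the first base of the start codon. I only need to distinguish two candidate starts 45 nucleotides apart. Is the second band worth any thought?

No, not for choosing between starts 45 nucleotides apart. Counting the first base of the P-site codon as +1, an initiating ribosome normally stops reverse transcriptase at about +16, and a doublet at +16 and +17 is common. The enzyme doesn't always halt at exactly the same base against the ribosome, and it can also add an untemplated nucleotide to the cDNA. Initiation at your other candidate would move the signal by 45 nucleotides, so treat the pair as one toeprint and sum the bands if you quantify them.

Provided the doublet is absent or much weaker without ribosomes, you can assign that start. Just check on the same gel that the other candidate's +16 position is in the readable region, with the primer comfortably downstream, before calling it unused. Then report the toeprint as +16/+17 and carry on.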